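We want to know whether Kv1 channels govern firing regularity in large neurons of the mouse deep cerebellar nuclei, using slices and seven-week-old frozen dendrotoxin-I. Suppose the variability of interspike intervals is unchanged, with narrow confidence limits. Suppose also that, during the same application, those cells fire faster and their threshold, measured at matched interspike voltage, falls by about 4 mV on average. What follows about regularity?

An observed change depends on both the channels' contribution and how fully they are blocked. A null can therefore mean little contribution or little block. Because frozen dendrotoxin appears to weaken over weeks in mouse cerebellar work, nulls from stock beyond roughly four weeks ordinarily need a positive control.

Here the full-sized threshold shift and faster firing supply that control, in the same cells and application. Inactive toxin is excluded, and the narrow limits exclude imprecision. Conclude that blocking these channels has no meaningful effect on regularity under these conditions.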